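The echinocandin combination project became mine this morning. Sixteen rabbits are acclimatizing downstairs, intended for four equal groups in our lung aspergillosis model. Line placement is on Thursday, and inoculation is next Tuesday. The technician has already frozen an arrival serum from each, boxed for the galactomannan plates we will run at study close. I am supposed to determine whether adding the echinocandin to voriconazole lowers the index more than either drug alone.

That box needs opening today. A healthy rabbit can have a stubbornly high index, and two landing in the combination group could conceal a benefit. Discarding their data at study close would leave me half a group.

I'll write down 0.5 as my provisional limit, run the arrival sera, and verify any positives with another draw. Rabbits that stay positive get replaced before surgery. On Monday I'll retest everyone, and allocation waits for that readout. Little is known about how widespread this is, so today's plate decides whether I call the supplier.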